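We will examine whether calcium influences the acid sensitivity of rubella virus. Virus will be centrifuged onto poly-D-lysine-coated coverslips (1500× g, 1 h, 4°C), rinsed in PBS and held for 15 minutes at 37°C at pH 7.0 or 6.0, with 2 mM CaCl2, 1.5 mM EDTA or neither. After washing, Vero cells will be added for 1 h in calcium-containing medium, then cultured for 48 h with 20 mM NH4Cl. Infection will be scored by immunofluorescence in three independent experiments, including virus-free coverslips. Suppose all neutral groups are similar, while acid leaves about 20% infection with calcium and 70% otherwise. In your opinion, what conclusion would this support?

Let's ask what separates the coverslips besides the effect we want. Each acid group has a neutral partner with the same additive, and the neutral groups agree, so calcium or EDTA alone is not changing recovery or harming the cells. After washing, all groups meet cells in the same calcium-containing medium, so the calcium requirement for entry is satisfied equally. The entry window and NH4Cl treatment are shared too.

We should still consider detachment, because a particle washed away scores the same as an inactivated one. To explain 20% against 70%, acid plus calcium would have to remove about 70% of the virus that stays with acid alone, while calcium removed none at pH 7.0. Polylysine remains fully charged at both pH values, attachment involves many contacts, and 2 mM calcium adds little to the ionic strength of a saline buffer. Such large, selective stripping is unlikely, although measuring retained viral RNA would check it directly.

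Could EDTA itself be protective? The group with no additive also retains 70%, so we need no special effect of the chelator, and trace calcium evidently contributes little.

We would conclude that calcium promotes acid inactivation of rubella virus. After 15 minutes at pH 6.0 and 37°C, about 80% of infectivity is lost with 2 mM calcium and 30% without, a 3.5-fold difference in survival. This fits calcium helping acid-triggered E1 commit irreversibly to a spent state, although the experiment does not identify the structural step.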